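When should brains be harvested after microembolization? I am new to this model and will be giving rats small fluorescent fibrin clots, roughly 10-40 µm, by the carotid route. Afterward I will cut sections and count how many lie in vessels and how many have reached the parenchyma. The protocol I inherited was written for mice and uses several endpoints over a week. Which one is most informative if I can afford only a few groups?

Harvest within the first hours. Clots persist for days in mice, but in rats you should budget for finding essentially none at 24 hours, either in vessels or outside them. The evidence is slim, and clot preparation may matter as well as species, so check with a small series at zero, one, three, six and 24 hours before choosing your main endpoint.

An empty section could also mean a missed injection or a lost label. To catch the former, co-inject a known, low number of non-degradable beads in a second color and reject animals where few arrive. To catch the latter, make sure fibrin is visible in the zero-hour brains.

Count both particles together and calculate fraction remaining = (clots/beads at time t) / (clots/beads at time zero). Fragments can make this read high. Spend your few groups where there is still enough fibrin to classify.

With those controls, beads without fibrin indicate clearance, though they do not show where it happened. If you want to watch extravasation across a week, make the beads your test particle.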